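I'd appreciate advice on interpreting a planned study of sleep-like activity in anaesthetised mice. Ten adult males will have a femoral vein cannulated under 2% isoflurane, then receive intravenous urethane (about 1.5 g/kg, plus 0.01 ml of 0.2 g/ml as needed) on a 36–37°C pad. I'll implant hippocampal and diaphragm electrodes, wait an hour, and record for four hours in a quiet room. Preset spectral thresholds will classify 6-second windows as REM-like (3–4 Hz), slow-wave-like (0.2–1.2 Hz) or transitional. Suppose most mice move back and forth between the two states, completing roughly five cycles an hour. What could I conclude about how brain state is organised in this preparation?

From the mouse's side, isoflurane washes out quickly once surgery ends, so little should remain after your hour's wait. Its brain then experiences warmth, quiet and a nearly constant urethane concentration, because clearance takes many hours.

Could the cycles reflect urethane wearing off and being topped up? That would require an appreciable fall and recovery about every twelve minutes. Each supplement is 2 mg, roughly 5% of the initial dose for a 25–30 g mouse, and should be needed only occasionally. One might lengthen a slow-wave episode, but a few cannot explain twenty cycles in four hours. Marking injections on the traces should show cycling continuing between them.

The 3–4 Hz band would miss much of natural REM theta, but theta slows under urethane, so it is reasonable for the brain you are recording.

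You could conclude that, under essentially steady urethane anaesthesia, the brain spontaneously alternates between an activated, theta-dominated state and a slow-oscillation state, with a period of about twelve minutes. The diaphragm recording will show whether breathing changes with them. This organisation resembles REM/non-REM alternation, although it does not establish that the states share the mechanisms or functions of natural sleep.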